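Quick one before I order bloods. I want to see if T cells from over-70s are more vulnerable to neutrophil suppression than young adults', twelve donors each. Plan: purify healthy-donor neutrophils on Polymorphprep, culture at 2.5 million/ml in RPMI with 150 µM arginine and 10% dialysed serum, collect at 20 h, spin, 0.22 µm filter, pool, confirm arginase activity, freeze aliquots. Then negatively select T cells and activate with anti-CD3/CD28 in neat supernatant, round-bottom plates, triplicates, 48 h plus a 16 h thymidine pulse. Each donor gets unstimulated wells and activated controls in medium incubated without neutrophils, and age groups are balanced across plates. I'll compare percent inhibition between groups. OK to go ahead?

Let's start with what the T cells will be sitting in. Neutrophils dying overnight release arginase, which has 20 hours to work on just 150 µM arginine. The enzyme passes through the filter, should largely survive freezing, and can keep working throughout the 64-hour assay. That makes suppression plausible, but which link is still untested? We don't know how quickly the enzyme works in culture medium, since an activity assay uses optimised conditions. Nor do we know what else the neutrophils add. The age comparison needs the net effect to be inhibitory, and nothing checks this before the donors are used.

First principles can't settle the direction. What has been observed experimentally is that day-old supernatant tends to increase proliferation strongly, even with plenty of measurable arginase. An unidentified stimulatory factor appears within minutes, and the enzyme carried into the assay does not exhaust arginine in time to stop division. Suppression takes over only after roughly 48 to 72 hours of conditioning. Your pool would probably give negative inhibition, and diluting it would not create the missing suppression.

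I wouldn't order the full set yet. Condition for 48 and 72 hours instead, and test both on a few donors, since the evidence on timing is thin. Use the harvest that reproducibly lowers proliferation without abolishing it, leaving room for an age difference.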